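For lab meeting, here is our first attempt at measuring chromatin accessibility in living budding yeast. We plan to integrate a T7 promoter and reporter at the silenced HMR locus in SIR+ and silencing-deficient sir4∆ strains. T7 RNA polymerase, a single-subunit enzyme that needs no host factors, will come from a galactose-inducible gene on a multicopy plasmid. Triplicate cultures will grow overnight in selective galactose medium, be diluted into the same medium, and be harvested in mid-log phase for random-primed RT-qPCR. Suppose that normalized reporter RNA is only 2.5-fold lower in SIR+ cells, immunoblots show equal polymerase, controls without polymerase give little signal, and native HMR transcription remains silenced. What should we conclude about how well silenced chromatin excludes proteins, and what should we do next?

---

At face value, a 2.5-fold difference says that silenced chromatin is a feeble barrier to a foreign protein. Several easy objections to that reading fail. Equal immunoblots argue against unequal polymerase supply, the low signal without polymerase excludes host transcription as the main source, and continued repression of native HMR argues against a general collapse of silencing. Random priming also means that T7 transcripts need no poly(A) tail to be counted.

What remains is the history of the cells. They have contained polymerase, probably a great deal of it, for many generations. In each one, a replication fork passes through HMR and the chromatin must be reassembled. Polymerase could enter during that interval and make a burst of RNA, or keep its own promoter open by repeated initiation. Native promoters could stay silent throughout, because they need activators and a much larger machinery. Accumulated RNA from an asynchronous culture cannot distinguish this from free entry into mature silent chromatin.

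Abundant polymerase could also compress the ratio. If the sir4∆ reporter is already near maximum output, a much less accessible promoter can partly catch up. Both possibilities are risks rather than demonstrated faults, but either would let strong exclusion produce your number.

I would therefore grow the cells in raffinose, arrest them in G1, and only then add galactose, keeping the arrest while sampling a short time course. Compare the initial rise of reporter RNA at matched, low polymerase levels, alongside cycling cultures induced identically. Use MATa strains with HML deleted in both backgrounds, because I know that sir4∆ cells otherwise express both mating programs and ignore alpha factor.

A much larger SIR effect confined to arrested cells would implicate cell cycle progression, while a larger effect early in both cultures would point to dose or prolonged exposure. If the difference stays near 2.5-fold, weak exclusion of this enzyme becomes convincing.

For now, you can confidently report that T7 polymerase transcribes HMR in growing SIR+ cells during prolonged expression. Hold any claim about how well established silent chromatin excludes proteins until the arrested induction is done.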